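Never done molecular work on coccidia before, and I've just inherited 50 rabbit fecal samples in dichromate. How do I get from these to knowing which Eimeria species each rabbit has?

I'd sporulate the oocysts, identify them provisionally by microscopy, then confirm with species-specific ITS1 PCRs. Rabbits commonly carry several of their eleven or so Eimeria species at once, so directly sequencing a genus-level product often gives unreadable traces.

Check sporulation first. If it is incomplete, aerate a shallow layer in 2.5% dichromate at about 25°C for three to five days. Sieve, concentrate by saturated salt or sugar flotation, and photograph and measure about 50 oocysts per sample. Keep a reserve at 4°C.

Wash three or four times in water, until colorless, because dichromate inhibits PCR. It is also carcinogenic, so collect the washes as hazardous waste. Bead beat with 0.5 mm glass beads and extract with a stool kit, including a blank. Check under the microscope that the oocysts actually broke, since intact walls are a common reason for failure.

Run a genus-level 18S PCR to confirm amplifiable DNA, diluting failures tenfold. Then use the ITS1 assays of Oliveira and colleagues (2011), which cover eleven rabbit species, with their cycling conditions. Sequence a representative product for each species and keep that extract as a positive control.

Pilot six oocyst-rich samples before committing to all 550 reactions. If you want less pipetting or expect unusual variants, COI amplicon deep sequencing is a good alternative, though reference coverage limits naming.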